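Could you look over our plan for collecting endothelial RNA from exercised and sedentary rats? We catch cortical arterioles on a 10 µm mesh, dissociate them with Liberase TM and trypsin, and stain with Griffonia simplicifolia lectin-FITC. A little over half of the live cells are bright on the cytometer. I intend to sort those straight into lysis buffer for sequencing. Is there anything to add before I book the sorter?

Change the sort gate, because those libraries would probably come from vascular smooth muscle. Although this lectin marks endothelium in mouse brain, in rat arterioles digested your way it can label smooth muscle and leave CD31-positive endothelium unstained. Laboratories have had mixed results, so run a pilot first.

1. Stain an aliquot from each group with lectin-FITC, anti-CD31-PE, a viability dye and anti-CD11b in a separate color.
2. Plot lectin against CD31 for live single cells. Expect two separate single-positive populations. If many cells carry both labels, the lectin alone cannot assign identity.
3. Sort CD31-positive, CD11b-negative cells as your endothelium. Budget for roughly half as many cells as the lectin gate suggested, or fewer.
4. Collect the lectin-positive, CD31-negative, CD11b-negative cells too, and label them presumptive smooth muscle.
5. Compare both fractions with whole cortex by quantitative RT-PCR. The lectin fraction should be enriched for Acta2 and Myh11 and depleted of endothelial, myeloid, glial and neuronal markers.

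Once the identities are confirmed, sequence the CD31 fraction.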